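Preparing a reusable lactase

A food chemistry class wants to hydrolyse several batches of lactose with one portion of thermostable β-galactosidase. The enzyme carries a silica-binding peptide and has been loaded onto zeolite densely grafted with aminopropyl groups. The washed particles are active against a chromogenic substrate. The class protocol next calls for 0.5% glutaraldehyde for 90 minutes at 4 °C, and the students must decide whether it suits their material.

The protocol is a sound starting point, and the reason lies in the support.

On bare zeolite, glutaraldehyde finds no surface amines. Because the peptide binds reversibly, permanent retention there depends on joining the proteins into a network. A brief, cold treatment can need about 10% glutaraldehyde to accomplish this, and 0.5% may leave roughly half the enzyme removable.

These particles, however, carry aminopropyl groups. Each enzyme sits among surface amines and can be linked directly to the solid without reaching another protein. The students should therefore proceed with 0.5%.

For 100 µL of suspension, combine 2 µL of 25% stock with 98 µL of phosphate buffer. Rotate the particles in this mixture as scheduled, and wash them three times. As with any new support, confirm the dose by giving an aliquot three five-minute rinses in 1 M betaine at pH 6, alongside untreated particles. Assay the starting material, rinses and solids. If adjustment is needed, titrate to the lowest concentration that retains the enzyme and preserves its activity.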